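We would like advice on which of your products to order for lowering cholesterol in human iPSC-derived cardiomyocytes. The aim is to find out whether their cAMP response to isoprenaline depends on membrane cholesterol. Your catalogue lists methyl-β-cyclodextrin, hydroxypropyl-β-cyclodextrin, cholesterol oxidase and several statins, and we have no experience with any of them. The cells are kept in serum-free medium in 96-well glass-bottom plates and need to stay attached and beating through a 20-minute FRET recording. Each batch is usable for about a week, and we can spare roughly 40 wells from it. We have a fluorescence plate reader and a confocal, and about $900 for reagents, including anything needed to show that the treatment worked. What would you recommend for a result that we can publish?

We recommend methyl-β-cyclodextrin (MβCD), cell culture grade, because it acts within an hour and can be reversed by adding cholesterol back. Also order a cholesterol-MβCD complex (often sold as water-soluble cholesterol), a fluorometric cholesterol assay, a small pack of a statin for confirmation and, if funds allow, filipin. These should fit within $900, subject to current prices. Filipin needs UV excitation and works poorly at 405 nm, so check your confocal first.

Hydroxypropyl-β-cyclodextrin is a gentler fallback if beating proves too sensitive. Statins take days and also affect protein prenylation, while cholesterol oxidase generates peroxide and cholestenone, complicating interpretation of either alone.

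1. Use the first batch to find a dose. Try 0, 1, 2.5 and 5 mM fresh MβCD for 30 minutes at 37 °C in albumin-free basal medium. Choose the lowest dose that removes about 20 to 30% of cholesterol, normalized to protein, while cells stay attached and beating for 30 minutes afterward.
2. Compare vehicle, depleted, depleted then replenished, and cholesterol-only cells, with matched washes and timing. For repletion, start with about 0.2 mM complexed cholesterol for 30 minutes and adjust to restore control levels. Check whether the label weight refers to cholesterol or the whole complex.
3. Allow five FRET wells and three cholesterol assay wells per group, leaving eight for viability checks or filipin.
4. Wash gently and record promptly in cyclodextrin-free buffer at 37 °C. Stagger treatments so every well has the same delay.
5. Record a baseline, add submaximal isoprenaline (start near 10 nM, freshly made with ascorbate), then finish with 10 µM forskolin plus 100 µM IBMX to define the sensor maximum. A saturating isoprenaline dose could hide an enhanced response.
6. Repeat across at least three independent differentiations, treating these as your biological replicates.

Report baseline FRET and beating rate too, since depletion can alter both. Reviewers will look for an effect that reverses when measured cholesterol returns to normal. However, MβCD can also remove phosphatidylcholine and sphingolipids, and added cholesterol may compensate for their loss. This varies between systems, so have a core facility measure them if affordable. To confirm cholesterol's role, look for the same effect after two to three days of statin, checking that cholesterol fell. Without either check, report the effect as cyclodextrin-sensitive and reversed by cholesterol loading.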